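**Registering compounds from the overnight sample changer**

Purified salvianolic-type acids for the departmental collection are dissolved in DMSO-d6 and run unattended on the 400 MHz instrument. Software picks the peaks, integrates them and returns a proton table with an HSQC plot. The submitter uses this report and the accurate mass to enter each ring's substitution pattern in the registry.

1. Add a few microlitres of D2O to the measured tube and queue it again. The first table gives only a minimum, since aromatic and oxymethine peaks can flatten out among sharp neighbours.
2. Recount by hand, including newly visible humps. Each overlooked ring proton becomes a false substituent.
3. If signals remain absent, book HSQC and HMBC at about 328 K, because carbons can also hide at room temperature. These conditions rest on few compounds, so adjust them as needed.
4. Register the pattern only when your assignments satisfy the formula, since a clean report can be incomplete.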